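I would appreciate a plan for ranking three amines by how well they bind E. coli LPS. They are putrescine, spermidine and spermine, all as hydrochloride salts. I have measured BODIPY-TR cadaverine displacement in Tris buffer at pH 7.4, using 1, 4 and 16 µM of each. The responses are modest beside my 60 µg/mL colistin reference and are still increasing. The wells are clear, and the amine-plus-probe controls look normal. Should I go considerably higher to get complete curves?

Yes, extend the range toward a plateau. High doses are a concern with long-tailed, singly charged amphiphiles, which can make the signal fall again, probably by forming mixed micelles with LPS that quench released probe. Your three compounds are small, water-soluble polyamines without hydrophobic tails, so they lack the feature that drives this behaviour. An ordinary broad titration suits them.

Prepare twofold dilutions from about 1 µM into the low millimolar range, in triplicate. Adjust the stocks to the assay pH, and hold LPS, probe, buffer and incubation time constant. Carry your amine-plus-probe controls through to the highest dose.

Express each reading as 100 × (F − F0)/(Fref − F0), where F is the test well, F0 is LPS with probe alone, and Fref is your colistin reference. Fit response against the logarithm of molar concentration using the full range, and rank the amines by their half-maximal concentrations. If a weak binder never levels off, report its response at the top dose instead of extrapolating a midpoint.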